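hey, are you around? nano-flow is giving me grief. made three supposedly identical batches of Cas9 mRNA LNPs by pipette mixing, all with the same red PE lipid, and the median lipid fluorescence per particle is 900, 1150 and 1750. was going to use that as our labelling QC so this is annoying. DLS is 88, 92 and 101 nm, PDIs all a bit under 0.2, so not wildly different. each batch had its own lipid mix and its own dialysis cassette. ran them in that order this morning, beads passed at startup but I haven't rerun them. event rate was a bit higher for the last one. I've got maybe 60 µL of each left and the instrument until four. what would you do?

I'd rerun the beads now, then a buffer blank, then the batches in reverse order at matched event rates. Add a further twofold and fourfold dilution of batch three. A couple of µL of each should do.

Your labelling may be fine, though. If it's rhodamine-PE, expect it to scale roughly with volume, probably because the anionic dye gets pulled inside along with the RNA during acidic mixing. Size alone then predicts about 900, 1030 and 1360.

If the beads have shifted, it's drift, so recalibrate. If the median drops on dilution, it's coincidence, so use the diluted runs. Then compare fluorescence within the same narrow scatter gate, which is also your better QC. If the batches match there, it's size. If not, suspect the separate lipid mixes and check 5 µL of each in detergent on a plate reader, normalised to cholesterol. That can wait until after four.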